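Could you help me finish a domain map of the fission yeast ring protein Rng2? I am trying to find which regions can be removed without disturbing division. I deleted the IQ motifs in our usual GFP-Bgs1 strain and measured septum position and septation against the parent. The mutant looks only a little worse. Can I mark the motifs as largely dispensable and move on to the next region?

Please test the deletion with untagged Bgs1 first. GFP-Bgs1 partly suppresses pxl1Δ defects, making Pxl1 seem less important, and reportedly helps rng2 cells lacking the IQ motifs too. The Rng2 evidence is thin, so check it directly.

Score Calcofluor-stained parent and mutant cells, each with and without GFP-Bgs1, in replicate cultures. For each defect frequency, calculate (tagged mutant − tagged parent) − (untagged mutant − untagged parent), with a confidence interval. A negative value indicates rescue, which your present pair cannot reveal. Base your domain map on the untagged comparison.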